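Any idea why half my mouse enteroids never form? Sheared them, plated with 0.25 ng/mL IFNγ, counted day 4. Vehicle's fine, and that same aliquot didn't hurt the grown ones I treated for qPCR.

My best bet is that freshly sheared fragments are much more sensitive to IFNγ than established enteroids. They're injured tissue, and even 0.25 ng/mL can stop them establishing if added straight away, while the same dose is tolerated after recovery. That fits both your healthy vehicle wells and your grown organoids, though your qPCR treatment was probably shorter too.

These are the possibilities, likeliest first:

- Treatment starts before recovery. Plate in cytokine-free medium and wait at least 90 minutes before adding IFNγ. The time needed may differ in your line, so 24 hours gives a convenient margin.
- Shearing is too harsh. Tiny pieces may cope in vehicle but fail under added stress, so pipette less and aim for intact crypt-sized buds. Adding 10 µM Y-27632 to all arms for the first two days can help, though it may alter the effect you're measuring.
- The dose was higher than intended. The same aliquot can give different working dilutions, so check the arithmetic and dilute serially in medium or 0.1% BSA, pipetting at least 2 µL.

To tell these apart, split one prep and add the same fresh dilution at plating, 90 minutes or 24 hours, with three wells each and matched vehicles. Give each four days of exposure, since longer can deplete stem cells, and include a gently sheared set treated at plating. Rescue by delay points to recovery, and rescue by gentler shearing points to fragment size. If the original condition now grows normally, suspect the earlier dilution.

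Plate about 100 to 200 fragments per dome and photograph them at plating and when treatment starts, so you can score each well against its own starting count. Look again the next day, since dark, collapsed fragments suggest death while small, sealed ones suggest stalled growth.

If delayed treatment still hurts, extend recovery to 48 hours, titrate from 0.01 to 0.25 ng/mL or use a 6 to 24 hour pulse, checking that Cxcl10 or Irf1 still rises. If acute injury is what you're studying, keep dosing at plating, because this may be your phenotype.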